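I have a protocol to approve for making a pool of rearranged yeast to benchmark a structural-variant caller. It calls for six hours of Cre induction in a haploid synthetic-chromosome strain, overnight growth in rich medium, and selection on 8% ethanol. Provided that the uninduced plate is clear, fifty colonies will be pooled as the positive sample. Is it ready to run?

The cells get a damaging change and then time to compete, and nobody looks at them again before labelling them. Under those conditions, any that lack the change can become the majority. I remember that hamster cell stocks supposedly missing a surface sugar can fill with cells that make it, of uncertain origin, and so fail as controls.

Our reference sample could fail too. Recombination kills or slows yeast, probably enriching those where Cre never worked. We'd then fault the software for missing variants that were never there.

So it isn't ready. A clear plate ties growth to induction without proving rearrangement, and as a rough guide only a third of the colonies may qualify. I'll ask for a reporter that Cre heritably inverts from Ura+ to Leu+, with selection on leucine-free ethanol plates. Before pooling, we'll determine the rearranged proportion by PCR across loxPsym sites in random picks, examine split reads and coverage in some negatives, and include only colonies with a demonstrated change.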